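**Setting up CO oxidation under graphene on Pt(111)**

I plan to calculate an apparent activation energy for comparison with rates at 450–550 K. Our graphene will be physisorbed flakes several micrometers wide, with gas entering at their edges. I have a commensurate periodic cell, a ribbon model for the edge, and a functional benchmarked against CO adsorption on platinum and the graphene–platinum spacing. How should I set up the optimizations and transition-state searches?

**Best answer**

Most people would first question DFT's description of CO on platinum, but your benchmark addresses that.

I would look at the mismatch between a small repeating cell and a large, weakly held overlayer. In the cell, the overlayer can glide as a whole to accommodate one reacting pair. The real one may be restrained by distant regions, or may slip as coverage changes. Choosing either behavior can influence a barrier, probably through the alignment of the cover with the atoms beneath.

Your flakes leave that alignment open. Under bilayer silica on ruthenium, the choice can be worth about 0.7 eV. Graphene is smoother, so a sizable effect is only a suspicion, and I can't give its sign. Still, you could mistake a consequence of your setup for catalysis by confinement.

To check, build two series from the same optimized structure. Let all the graphene coordinates relax in the first, recording how far it slides. In the second, keep every graphene atom at its initial x and y, with z free. Don't lock the height, as that probably overstates repulsion. Adsorbates and upper platinum layers should relax throughout.

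Run nudged elastic bands within each series, including reactant entry and CO₂ exit at the edge, and add an uncovered reference. Feed each set into its own kinetic model. If the apparent activation energies agree, the choice doesn't matter for your comparison. If they don't, report both as limits.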